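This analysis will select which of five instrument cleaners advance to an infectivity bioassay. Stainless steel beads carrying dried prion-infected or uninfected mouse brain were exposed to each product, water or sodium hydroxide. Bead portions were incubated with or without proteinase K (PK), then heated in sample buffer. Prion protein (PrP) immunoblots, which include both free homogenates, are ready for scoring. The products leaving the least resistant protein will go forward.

Ranking will include full-length and truncated PrP, spanning roughly 19–35 kDa. Resistant protein digested on steel can weaken without shifting, so scoring only the shifted core could promote an ineffective cleaner.

A blot qualifies when both water-treated bead types show clear undigested signal, PK clears uninfected beads and homogenate, and infected homogenate shifts normally. All PrP surviving on infected beads then counts against the product, relative to water and sodium hydroxide. Because evidence for unshifted survival is limited, water-treated beads will establish our own pattern first.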